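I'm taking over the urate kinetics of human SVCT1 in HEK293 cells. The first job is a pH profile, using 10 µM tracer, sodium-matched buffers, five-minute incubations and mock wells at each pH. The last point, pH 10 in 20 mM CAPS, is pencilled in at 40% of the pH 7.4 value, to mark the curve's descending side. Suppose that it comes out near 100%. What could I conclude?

I would be judging a measurement against an expectation that has never itself been tested. It's easy to draw a bell around neutrality, lower it further for the substrate's changing charge, and forget that both moves were guesses. A sound result then looks like a technical failure.

The pencilled figure presumes that only urate monoanion counts, about half the total at pH 10, and that alkali impairs the cells or protein. If I trusted it, I'd discard the point, along with the buffer best able to dissolve urate for my kinetics.

Yet near 100% is what SVCT1 should give in an assay this short. The supporting evidence is slim enough to allow a modest change, and the mechanism is unknown. I couldn't claim that the dianion is transported. Nor could I say that Km and Vmax are each unchanged, since tracer uptake reflects only their quotient.

I could conclude that pH 10 is usable, provided that the cells are intact, five minutes lies in the linear range, and the confidence interval on the net clearance ratio sits reasonably tightly around one. I'd then take the concentration series up to 1.5 mM in that buffer, apply no discount, and quote the constants for pH 10 only.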